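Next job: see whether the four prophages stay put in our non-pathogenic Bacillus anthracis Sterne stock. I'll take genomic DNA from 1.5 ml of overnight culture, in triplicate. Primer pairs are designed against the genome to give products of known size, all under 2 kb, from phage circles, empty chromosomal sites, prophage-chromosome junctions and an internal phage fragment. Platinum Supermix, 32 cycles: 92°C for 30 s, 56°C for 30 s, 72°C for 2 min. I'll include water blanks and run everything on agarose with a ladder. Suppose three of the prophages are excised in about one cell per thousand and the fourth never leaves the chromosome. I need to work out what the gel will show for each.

Each primer pair reports a particular DNA arrangement. Junction primers need an integrated prophage, while internal primers amplify it whether integrated or free. Outward-facing primers at the prophage ends converge only after circularisation. Primers flanking the insertion give a short product only from an empty site, because an intact prophage of tens of kilobases cannot be crossed in a two-minute extension.

The first concern is whether one cell per thousand is detectable. With a genome of about 5.5 Mb, an assumed 10 to 100 ng of template contains roughly 2 to 20 million chromosomes, and hence thousands of empty sites and a broadly comparable number of circles. A visible band needs roughly ten billion molecules, or at most about 23 perfect doublings from that start. Thirty-two cycles leave room for ordinary inefficiency and some loss of circles during extraction. In separate reactions, the abundant junction targets do not compete.

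The opposite concern is a false excision product, formed when incomplete strands anneal through the repeat shared by the two prophage ends. This requires strands to stop in or very near a usually short repeat and then prime on the other end. Without junction amplicons accumulating in the same tube, that should be far rarer than the real excision events, so a convincing band is unlikely.

Each of the three excising prophages should therefore show strong junction and internal bands, plus circle and empty-site bands at their predicted sizes. The latter two may be fainter, but can approach similar brightness as the reactions plateau, so intensity will not give the excision frequency. The fourth should show junction and internal bands only, and the water blanks should show no specific products. Sequencing the circle and empty-site products would confirm the joins. On the gel alone, the fourth would be reported as having no detectable excision.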